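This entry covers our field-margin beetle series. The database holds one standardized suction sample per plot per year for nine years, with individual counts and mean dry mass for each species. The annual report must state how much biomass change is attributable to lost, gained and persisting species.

Most people first shuffle individuals between years to estimate noise. That preserves yearly totals, so subtracting it removes real decline.

1. Randomly divide each sample's individuals into halves A and B, because these can differ only by chance.
2. Partition A against B and the reverse, to obtain lag-zero values.
3. Partition across years, A with A and B with B, so that sampling effort matches the baseline.
4. Regress each component on lag, including zero, because departures from that baseline indicate change. Report biomass per half-sample.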